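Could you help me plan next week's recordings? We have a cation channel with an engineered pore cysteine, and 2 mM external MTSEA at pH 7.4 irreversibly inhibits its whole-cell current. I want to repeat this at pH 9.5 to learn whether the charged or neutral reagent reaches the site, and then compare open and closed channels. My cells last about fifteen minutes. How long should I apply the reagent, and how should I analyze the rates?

Vary total concentration as well as pH. Millimolar MTSEA can nearly saturate modification, apparently because bound reagent waits for a slow conformational change that exposes the cysteine. The usual τ = 1/(kC) then becomes τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. A tenfold loss of charged reagent may slow modification only twofold, and extra thiolate need not speed it up, so pH alone could mislead you.

1. Test 2 and 0.1 mM at each pH. Dilution at fixed pH separates saturation from changes in chemistry.
2. For 2 mM at pH 9.5, provisionally double your present time constant and allow four to five of these longer time constants of cumulative exposure. Extend this if no plateau appears. Dilute conditions will take longer, so pilot them against your recording lifetime.
3. Alternate sweeps with and without reagent to correct for rundown. Measure inhibition after washout to exclude reversible block, and put cysteine in the pipette to scavenge reagent crossing the membrane.
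4. Measure each final solution's pH and calculate the charged fraction as 1/(1 + 10^(pH − pKa)), with pKa near 8.5. The remainder is neutral.
5. Plot τ against 1/C separately for each species, leaving the intercept free. The intercept estimates τmin, and slope divided by intercept estimates K.
6. Favor the species that puts all conditions on one rising line. Check their rank order, since the most dilute point can dominate. If neither fits, investigate cysteine ionization, hydrolysis and pH-dependent gating.
7. Before interpreting open and closed rates as accessibility, dilute until both respond and check that their ratio holds. Compare that ratio with the change in open probability.

Evidence for saturation is limited and the mechanism is unproven, so measure K and τmin at your site. If the intercept is negligible, use ordinary proportional scaling.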